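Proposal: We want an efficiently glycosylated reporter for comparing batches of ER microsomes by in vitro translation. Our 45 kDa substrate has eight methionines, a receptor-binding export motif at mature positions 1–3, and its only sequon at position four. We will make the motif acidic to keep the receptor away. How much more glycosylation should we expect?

Review: You are changing a region that two partners must approach, and repelling one can exclude both. A mutation used to detach the regulator YAP from TEAD similarly weakens its association with SRF. Your second partner is the glycosylation machinery, so good microsomes could look defective, or the receptor seem necessary for glycosylation.

You may get none at all. Wild type can be glycosylated despite receptor binding next door, whereas acidic residues there can prevent glycosylation while sparing cleavage. Poor recognition by the transferase is an untested explanation, and results vary among labs. First compare both proteins with their N4Q versions after proteinase K, with and without Endo H. If the mutant sits 2–3 kDa below wild type, matches the standards and doesn't shift, keep wild type as your reporter.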